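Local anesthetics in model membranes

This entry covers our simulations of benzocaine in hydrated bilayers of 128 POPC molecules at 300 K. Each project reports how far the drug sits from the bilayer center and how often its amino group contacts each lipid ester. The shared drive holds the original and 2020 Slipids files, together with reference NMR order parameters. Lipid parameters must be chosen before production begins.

The usual first pick is the 2020 release, for its better glycerol order, but start from the original.

1. Run both drug-free with identical settings, so that differences reflect the parameters.
2. Compare each chain's order with NMR, because a normal area conceals the update's roughly quadrupled sn-1 error.
3. Flag sn-1 C2 or C3 hydrogen pairs differing by over 0.02, because that splitting is spurious.
4. Require the sn-1 ester to lie deeper than sn-2 beyond block-averaged uncertainty, because the update levels them.
5. Repeat chain-specific contact runs with both, since drug behavior remains unverified.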